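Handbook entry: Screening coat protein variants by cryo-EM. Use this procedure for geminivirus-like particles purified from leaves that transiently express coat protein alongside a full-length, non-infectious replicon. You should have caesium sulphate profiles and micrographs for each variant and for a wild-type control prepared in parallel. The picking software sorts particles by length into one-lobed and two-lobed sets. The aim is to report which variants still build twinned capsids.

Two-lobed picks arise from fused geminates and from "doubles", which are adjacent isometric shells. With full-length DNA, a variant unable to build the interface can still make abundant doubles that band like wild type.

1. Inspect junctions blind, because length cannot reliably distinguish these forms.
2. Accept only pairs with a straight, full-width dividing line, because two rounded outlines indicate a double.
3. Divide geminates by the total of geminates, doubles and singles, so that doubles earn no credit.
4. Compare with the parallel wild type, because it also makes doubles.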